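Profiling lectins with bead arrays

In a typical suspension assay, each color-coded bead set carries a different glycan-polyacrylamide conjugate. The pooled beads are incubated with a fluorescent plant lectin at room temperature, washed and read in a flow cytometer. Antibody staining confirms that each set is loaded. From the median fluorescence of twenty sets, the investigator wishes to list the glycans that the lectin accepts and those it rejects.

A bead gains signal when the lectin binds a glycan as displayed by its particular spacer and carrier, at its particular density. A dark bead can therefore carry a true ligand in an unsuitable presentation, even when antibodies detect it. Counting more beads cannot resolve this.

Prepare two bead sets per glycan, one with the polyacrylamide conjugate and one with the human serum albumin conjugate, and add sets bearing each carrier alone. Record structures, spacers and loadings, and verify attachment. Titrate the lectin at room temperature and 4°C, subtract the corresponding carrier fluorescence, and compare glycans within each carrier. Confirm hits with soluble competitor, beginning near 400 µg/ml, against a non-binding conjugate. Corroborate the profile on glycosyltransferase-transfected and empty-vector cells.

Specific, reproducible binding to either set is positive under the stated conditions. Discordant pairs are shown separately as presentation-dependent. A negative requires failure on both carriers at both temperatures, working controls and no contradiction from cells; otherwise it is unresolved. How often carriers disagree is poorly documented, so inspect the pairs for each new lectin.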